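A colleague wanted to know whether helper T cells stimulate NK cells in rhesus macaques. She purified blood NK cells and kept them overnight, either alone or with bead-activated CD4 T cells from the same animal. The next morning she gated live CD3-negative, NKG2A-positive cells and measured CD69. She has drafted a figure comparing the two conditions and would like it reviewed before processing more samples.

Repeat the experiment with NK cells dyed before mixing, and identify them by the dye. NK cells can pick up CD3 from activated T cells they touch. Her gate would discard those cells only in mixed wells, probably understating CD69 induction.

Check purity first, because stray T cells will also be labelled. Incubate the NK cells in 5 µM CFSE for 10–15 minutes at room temperature, quench, wash, and divide them between conditions. Leave FITC free of antibodies. Include unlabelled NK cells to reveal dye effects, and unlabelled T cells alone to set the boundary.

Harvest with EDTA and pipetting. Score CD69 among all live, single, CFSE-positive cells, including CD3-positive and CD4-dim ones, and confirm NKG2A expression. Wide pulses with full T cell brightness suggest conjugates.

In human cultures, a CD3 gate can lose anything from a few percent to over a third of NK cells. That evidence is limited, and the CD69 bias is inferred, so she should report for each macaque the fraction her old gate excludes and CD69 under both gates.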